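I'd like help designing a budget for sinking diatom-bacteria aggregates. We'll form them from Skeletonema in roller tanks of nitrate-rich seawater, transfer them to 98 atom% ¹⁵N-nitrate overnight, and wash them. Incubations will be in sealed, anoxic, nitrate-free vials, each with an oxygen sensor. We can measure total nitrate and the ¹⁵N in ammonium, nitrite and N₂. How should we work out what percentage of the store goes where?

Unnoticed oxygen entry is the familiar hazard, and your sensors take care of it. What catches my eye is that the label arrives after the system has had time to stock up on the same substance. Old and new molecules are then consumed together, but only the new ones can be followed.

Your diatoms will leave the roller tanks carrying ordinary nitrate, which no wash removes. Even with prior starvation, a store may reach only about half labeling, and without it the share can be nearer a third. Every yield could come out two- to threefold low, and the deficit would be easy to blame on bacterial assimilation.

So begin by measuring how much of the store is ¹⁵N. Sacrifice at least three replicates of washed aggregates at time zero, freeze and thaw them several times, and subtract nitrate in the adhering water. Measure total nitrate, then ¹⁵N-nitrate in the same extracts, by nitrite removal, cadmium reduction, sulfamic acid conversion to N₂ and mass spectrometry. Labeled divided by total gives f.

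For each product, divide the gain in excess ¹⁵N by (f × total stored nitrate consumed), counting excess ²⁹N₂ once and excess ³⁰N₂ twice. Add up all three corrected yields before assigning any remainder to another sink.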